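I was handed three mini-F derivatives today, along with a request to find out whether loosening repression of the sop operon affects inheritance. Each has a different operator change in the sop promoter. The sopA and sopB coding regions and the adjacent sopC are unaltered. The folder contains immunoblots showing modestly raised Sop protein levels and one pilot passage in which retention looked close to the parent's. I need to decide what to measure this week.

I will measure loss on these plasmids as they stand, with each operator controlling its own operon. That feedback loop is what I have been asked about.

Does the good retention call for anything more? It would if these were weakened proteins, whose defects can go unseen when they are made next to sopC. Then I would also express them from a separate low-copy vector. But these proteins are wild type, and putting them under another promoter would remove the only difference between my constructs.

So I will passage independent cultures of all three without selection, alongside the parent and a partition-free control, which I will sample early. From the carrier fractions at the start and after n generations, I get L = 1 − (Fₙ/F₀)^(1/n). I will compare each rate with the parent's and check copy number and protein levels in the same cultures. If the pilot holds up, my conclusion is that mini-F tolerates this much derepression under these growth conditions.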